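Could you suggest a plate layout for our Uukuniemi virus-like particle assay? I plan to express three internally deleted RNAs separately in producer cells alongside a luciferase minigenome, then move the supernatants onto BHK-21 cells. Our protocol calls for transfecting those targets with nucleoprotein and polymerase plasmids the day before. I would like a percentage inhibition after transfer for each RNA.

Split every supernatant between your usual targets and untransfected ones. In the Tacaribe assay in Huh7 cells, abundant nucleoprotein and polymerase in targets largely mask inhibition by deletion genomes, despite there being less minigenome in the supernatant. Your virus may behave differently, but a single target set would leave you unable to tell.

Establish whether untransfected cells are readable using deletion-free supernatant at full strength, 1:3, 1:10 and 1:30. Wash after uptake and immediately read spare wells for carried-over luciferase. Include supernatant from producers without polymerase. You need final counts that follow dilution and comfortably beat both controls.

If the cells are too dim, try multiplying your producer helper amounts by target well area divided by producer well area, then titrate to the smallest useful dose. Believe a negative with helpers only when both dilution and an established inhibitory defective RNA lower the signal.

Calculate inhibition as 100 × (1 − test/control) after background subtraction, separately for each target set. If the untransfected cells pass, report their percentages as your main result.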